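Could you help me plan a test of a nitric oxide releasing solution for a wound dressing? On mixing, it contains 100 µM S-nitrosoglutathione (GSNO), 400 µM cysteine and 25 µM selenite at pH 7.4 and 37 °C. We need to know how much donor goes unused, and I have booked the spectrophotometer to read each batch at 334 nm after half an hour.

Scan from the start instead. Your donor will probably be spent within minutes, after which secondary products raise A334 to a plateau that mimics unused GSNO, even with A500 subtracted.

Record GSNO alone, add selenite and then cysteine, and collect spectra every 30 seconds for 30 minutes. Plot A = A334 − A500 and take the fraction consumed as (A_start − A_min)/A_start, noting the time of the minimum. If absorbance climbs again, that fraction is a lower bound. Check whether the 334 nm band has disappeared before calling any donor unused.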